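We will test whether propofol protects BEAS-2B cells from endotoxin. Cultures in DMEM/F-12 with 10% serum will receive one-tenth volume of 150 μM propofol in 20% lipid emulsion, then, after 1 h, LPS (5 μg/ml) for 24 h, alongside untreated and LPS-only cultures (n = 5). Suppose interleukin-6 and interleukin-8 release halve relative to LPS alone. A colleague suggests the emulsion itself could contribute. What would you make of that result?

A tenfold dilution gives about 15 μM propofol but also about 2% lipid, or 20 mg/ml. That is roughly 4,000 times the mass of LPS, and only the propofol cultures receive it. Phospholipid-coated droplets can sequester LPS, particularly with serum transfer proteins present, and this much lipid can itself alter cytokine release. Much of the propofol will also remain in the oil, lowering its free concentration. The vehicle could therefore plausibly account for the entire halving.

Add matched emulsion with and without LPS, test propofol in dilute DMSO against its own vehicle, and check viability. Your colleague is right: the formulation reduces cytokine release, but you cannot yet credit propofol.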